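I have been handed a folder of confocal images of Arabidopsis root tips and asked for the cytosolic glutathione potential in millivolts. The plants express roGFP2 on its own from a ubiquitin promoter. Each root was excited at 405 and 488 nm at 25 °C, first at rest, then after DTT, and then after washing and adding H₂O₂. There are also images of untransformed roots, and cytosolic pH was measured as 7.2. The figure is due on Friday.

The answer will move millivolt for millivolt with the midpoint I choose, so I should settle that first. The customary −280 mV can mislead when glutaredoxin is fused to the sensor's N-terminus. An attached domain can change the protein itself, and GRX1-roGFP2 appears to sit about 10 mV more negative.

These plants make roGFP2 with nothing attached. Their own glutaredoxins equilibrate it with glutathione, but those are separate catalysts and do not move the equilibrium. The usual −280 mV is appropriate, and I can go ahead.

First, I will subtract background from both channels, using the untransformed roots to account for autofluorescence, and calculate the 405/488 ratio, R, for each resting root.

Second, I will take Rred from the DTT images and Rox from the H₂O₂ images, checking that both treatments reached a plateau. I also need k, which is the oxidized intensity divided by the reduced intensity at 488 nm. All three must come from these roots at the same microscope settings, since values from purified protein may not transfer.

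Third, I will calculate the degree of oxidation:

OxD = (R − Rred)/[k(Rox − R) + (R − Rred)]

Fourth, I will convert that to millivolts at 25 °C:

E = −280 + 12.85 ln[OxD/(1 − OxD)] − 59.16 × (pH − 7)

At pH 7.2, the last term lowers the result by 11.8 mV. A root with an OxD of 0.20 would therefore come out near −310 mV.

Fifth, I will flag roots outside roughly 10–90% oxidation, where small ratio errors become large errors in potential. Resting cytosol may lie close to the lower limit. A firm value there would need a second sensor with an overlapping range.

The legend will state that I used free roGFP2, a midpoint of −280 mV and a pH of 7.2.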